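## Liquid mycelium versus plate-grown spores

In pooled barcode screens of a filamentous fungus, you might expect well-mixed liquid cultures to replicate at least as well as plates. In *Trichoderma atroviride*, they replicate far worse. Gene fitness scores relative to the starting pool (T0) are almost uncorrelated between replicates of liquid-grown mycelium, with R around 0.1. New conidia harvested from agar give about 0.6.

The gap holds on glucose, xylose and fructose. This species has uninucleate conidia, and whether the gap extends to other fungi or saturated libraries isn't established. Liquid culture remains appropriate for yeast and bacteria. Even in *T. atroviride*, strong defects in known sugar-utilization genes score similarly in both formats, though on xylose most liquid hits don't recur on plates.

One guess is that hyphal fusion and growth without cytokinesis make mutant abundance vary by chance, while sporulation repackages nuclei into mixable units. Alternatively, the plate protocol's longer growth, sporulation step and different T0 preparation could spread scores more widely, raising R without reducing error. Its advantage could then shrink when you score test medium against control medium.

## Running a spore-to-spore screen

Use the plate protocol for better replicate correlation against T0. Split one conidial pool. Grow one portion for 48 hours in potato dextrose broth supplemented with amino acids, nucleic acids and vitamins, and harvest the mycelium as T0. Grow the rest on agar for 84 hours at 28 °C, then sequence barcodes from the new conidia. This takes 36 hours longer than the liquid assay and requires conditions that permit sporulation.

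To filter out generally impaired mutants, start with a matched control medium, such as glucose for a xylose screen. Require log2 fitness below −1.5 and a t-statistic below −3 against both T0 and the control. This recovers expected pathway genes, though how well it removes sporulation defects isn't established. Check that known pathway mutants remain on your hit list. If expected genes have too few reads to score, lower the minimum from 20 counts per gene to 10, accepting slightly lower replicate correlation.

## Choosing between agar and liquid

Before scaling up, run test and control media in triplicate in both formats, using one spore pool and identically prepared T0 samples. Compare replicate correlation, scatter and depletion of known mutants using test-versus-control scores. This check is useful whichever explanation is right.

If both formats perform poorly, first try larger starting populations, deeper sequencing and more than three biological replicates. Their benefit here isn't established, so repeat the check afterward. If both perform comparably well, choose the format that suits your biological question. If plates remain clearly better, run the screen spore to spore.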